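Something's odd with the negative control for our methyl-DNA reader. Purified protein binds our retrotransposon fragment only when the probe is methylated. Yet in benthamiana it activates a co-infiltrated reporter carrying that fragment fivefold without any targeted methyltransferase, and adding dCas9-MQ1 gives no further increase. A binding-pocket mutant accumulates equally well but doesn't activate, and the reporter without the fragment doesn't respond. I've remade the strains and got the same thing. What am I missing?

My best bet is that the plant is methylating your reporter, and the reader is correctly detecting it. Infiltrated T-DNA can acquire methylation within days, and a retrotransposon fragment is a likely target for RNA-directed DNA methylation. That would explain why activation needs both the fragment and the pocket, and why MQ1 has nothing to add.

Test this by removing methylation with dCas9 fused to the TET1 catalytic domain. Try guides separately, including a central one, since editing can be local. Compare with scrambled guides, dead TET1 and dCas9 alone within leaves. Activation should fall only with targeted, active TET1. A similar drop with dead TET1 or dCas9 alone suggests obstruction.

Confirm by bisulfite sequencing the fragment from leaves given reporter alone, reporter plus reader, and both plus each editor, at about 36 hours and your usual harvest. Anchor one primer in the vector to exclude host copies. Residual Agrobacterium plasmid can swamp the signal, so use isolated nuclei, look for a methylated subset of individual reads, and run plasmid from the strain alongside. McrBC digestion followed by qPCR is quicker, but can miss that subset.

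If it is methylated, try an earlier harvest, when MQ1 may still be ahead of the host. The more durable fix is to trim the fragment to the minimal binding site, or put that site in a neutral, nonrepetitive backbone. If your reader recognises methyl-CG, retain the CGs and remove as many other cytosines as binding allows. A matched version lacking the relevant CGs makes a better negative control. If you need the whole fragment, knock down NRPE1, AGO4 or DRM2 by VIGS first, or use overnight protoplast transfections comparing mock-treated and M.SssI-methylated plasmid. That comparison also directly tests methylation dependence in cells. Prepare the DNA from a dcm-negative strain. You could also move the MQ1 test to Saccharomyces cerevisiae, which has no DNA methylation of its own, though your reader may need plant partners to activate.

If the nuclear reporter really is unmethylated, the next candidate is weak binding to unmethylated DNA at high reader concentrations, which a pocket mutation could also abolish. Titrate the reader strain down tenfold at constant total OD, or use a weaker promoter, and see whether MQ1 dependence appears. This also relieves a saturated reporter. Should MQ1 add no methylation to an unmethylated fragment, check its expression and guides, keeping them clear of the reader's binding site.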